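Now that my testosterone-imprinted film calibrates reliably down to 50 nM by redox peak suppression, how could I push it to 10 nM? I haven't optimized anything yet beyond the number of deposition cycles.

I'd start with longer, stirred incubation and then tune the readout. A fivefold gain is realistic with so much still unoptimized. Compare changes at 50 nM using the response divided by the blank's standard deviation, in this order:

- Try 10, 20 and 40 minute incubations in 5–10 mL, since uptake at low concentration is often limited by transport. Keep organic solvent at or below 1%, as it weakens binding.
- Use DPV if you currently use CV, starting with 50 mV pulses and 5 mV steps. Compare 1 mM and 5 mM marker.
- Condition in buffer until successive blanks agree within 1–2%, normalize each electrode to its own baseline, and keep rinses brief and timed. Halving the noise is worth as much as doubling the signal.
- Try half and double your extraction time, because residual template occupies the strongest sites while overwashing opens leaks.
- Only then halve and double the template-to-monomer ratio, since this may mean reoptimizing the cycle number.

Prepare dilute standards fresh in glass, as testosterone can adsorb to plastics. If you still fall short, try impedance readout or preconcentrate tenfold on a C18 cartridge.

Confirm 10 nM on at least three independent electrodes alongside non-imprinted controls, looking for three blank standard deviations for detection or ten for quantification.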